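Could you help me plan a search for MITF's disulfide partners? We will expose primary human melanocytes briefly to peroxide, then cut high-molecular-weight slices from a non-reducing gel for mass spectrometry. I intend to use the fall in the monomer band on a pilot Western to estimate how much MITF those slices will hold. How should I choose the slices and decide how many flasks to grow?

Locate MITF before scaling up. Its monomer band can nearly vanish after peroxide even though most of the protein detected by reducing the lane afterwards ran near monomer size. Your estimate could therefore promise far more material than the slices contain.

Make the pilot a diagonal gel. Give the cells 100 mM N-ethylmaleimide for 5 minutes, lyse them, and run 30 µg unreduced on a 4–12% gel at 60 V. Incubate the cut lane in 400 µL of 500 mM DTT for 15 minutes at 65 °C. Keep the DTT strong, since experience shows that detection can require 250–500 mM. Place the strip across another gel, add reducing buffer, run at 80 V and blot.

Spots beneath the diagonal mark MITF released from larger species. Trace them back to their first-dimension positions to choose your slices. Their intensities are unvalidated as shares of total MITF, and large complexes may be under-recovered, so set your flask number from a small mass spectrometry run on those slices.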